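Tests that rely on one fragile step can all be wrong together.

Cell biologists follow DNA repair by staining for two damage signals. In certain mutants, both stains fade although the DNA remains broken, possibly because their common signalling pathway falters. A severe repair defect then passes for a mild one.

Microbiologists judge a yeast's response to a killer strain by clearing, death staining and colony counts. All three register only inhibition or death, so cells that respond by elongating escape them all. In both fields, several readouts amount to one.

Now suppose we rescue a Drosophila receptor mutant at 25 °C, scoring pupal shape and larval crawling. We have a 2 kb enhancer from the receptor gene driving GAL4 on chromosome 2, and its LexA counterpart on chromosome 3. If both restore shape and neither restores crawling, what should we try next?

Look at what the repeat leaves unchanged, because any fault there repeats too. Our drivers are the two stains, and the enhancer is their common pathway. We could underestimate rescue and go hunting for neurons that aren't needed.

Unlike a stain that misses damage, a gene's own enhancer fragment can cause it, spoiling one phenotype while sparing another. So first score crawling in otherwise normal larvae carrying each driver alone, at the rescue copy number, against matched larvae without it. Then rescue with a driver from an unrelated locus that covers the same neurons and is harmless alone, leaving the original fragment out entirely.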